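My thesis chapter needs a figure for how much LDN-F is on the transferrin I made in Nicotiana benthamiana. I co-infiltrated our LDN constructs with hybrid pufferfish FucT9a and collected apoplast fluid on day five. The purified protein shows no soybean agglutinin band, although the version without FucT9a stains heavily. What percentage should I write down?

The natural first move is to calculate conversion from the drop in band intensity, but that counts antennae lacking GalNAc as successes. FucT9a can leave plenty of fucosylated terminal GlcNAc, so quote no percentage without spectra.

Analyze PNGase A-released, anthranilic acid-labeled glycans in negative mode, before and after joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. With core xylose and fucose, resistant m/z 1860 is single LDN-F and 1657 is the side product. Express each against total post-digestion intensity. If LDN-F is scarce, try schistosome FucTD or FucTE, and verify that their higher yield holds on transferrin.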